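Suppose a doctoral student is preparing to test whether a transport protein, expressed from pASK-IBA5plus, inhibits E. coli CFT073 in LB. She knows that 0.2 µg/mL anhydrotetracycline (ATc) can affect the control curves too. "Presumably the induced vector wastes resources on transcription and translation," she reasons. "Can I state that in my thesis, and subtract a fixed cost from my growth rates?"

No. Resource drain is an unproven explanation, and it cannot justify a fixed correction.

Start from how the curves arise. ATc at inoculation slows empty-vector cells without significantly slowing plasmid-free ones. An early-induced construct therefore reflects both that slowdown and any protein effect, which need not simply add. With ATc given at OD600 0.5, the first contribution is undetectable, while strong inhibition remains visible. A shortfall against the identically treated empty vector then points to the protein.

She should leave the cause open, induce both strains at OD600 0.5 and compare them.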